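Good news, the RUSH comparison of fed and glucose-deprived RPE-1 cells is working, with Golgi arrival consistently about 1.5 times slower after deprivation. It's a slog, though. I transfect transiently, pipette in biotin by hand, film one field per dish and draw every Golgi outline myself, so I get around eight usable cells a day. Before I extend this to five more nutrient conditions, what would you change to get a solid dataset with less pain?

Before scaling up, check the delay outside RUSH, since deprivation might slow biotin uptake or unhooking instead of export. Try an FKBP-aggregate cargo released with 50 µM SLF, and claim general slowing only if an untriggered cargo, such as endogenously tagged ERGIC-53, also agrees.

A stable line will save the most work, since nearly every cell becomes usable.

- Introduce the hook, reporter and a Golgi marker by lentivirus, then sort for modest expression. Avoid puromycin selection, as hTERT RPE-1 cells are often already resistant.
- Film five to ten fields per well in glass-bottom multiwell plates, every one to two minutes. Add prewarmed 2x biotin in matching medium for quick mixing.
- Segment the Golgi marker automatically in CellProfiler or Fiji, checking against your hand-drawn outlines.

Without a motorised stage, fix a time course in 96-well plates instead. Confirm that the new setup reproduces your 1.5-fold delay, then run each condition on at least three days alongside fed controls, treating days as your replicates.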